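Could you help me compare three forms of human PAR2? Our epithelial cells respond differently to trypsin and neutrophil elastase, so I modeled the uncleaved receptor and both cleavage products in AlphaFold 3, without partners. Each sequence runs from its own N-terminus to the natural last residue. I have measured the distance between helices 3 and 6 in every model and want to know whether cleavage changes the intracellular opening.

Those distances may partly reflect the receptor's own C-terminal tail. The predictor can lodge it in the effector cavity and build the helices around it, even when its pLDDT is poor.

First, count the models with tail residues in that cavity. Next, cut all three inputs at the same position just beyond helix 8 and generate about 100 fresh models each. Trimming the existing coordinates would preserve the bias. Finally, repeat your measurements. Differences among the shortened forms suggest effects of cleavage that you can test in recruitment assays.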